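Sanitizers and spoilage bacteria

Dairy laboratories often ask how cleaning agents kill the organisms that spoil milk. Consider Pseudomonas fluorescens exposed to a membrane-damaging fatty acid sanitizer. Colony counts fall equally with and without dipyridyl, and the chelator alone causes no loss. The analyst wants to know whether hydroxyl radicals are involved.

These counts leave the question open. An otherwise harmless dose of dipyridyl can heighten radical signal, DNA damage and killing by a membrane-active agent. Evidence is mixed and may not transfer between species, so test your organism. Measure counts and hydroxyphenyl fluorescein fluorescence, with unstained controls, for sanitizer and solvent at 0, 250 and 500 µM dipyridyl. Failed rescue argues against radicals only if the co-treated signal falls to baseline. Cross-check anaerobically without chelator, but only if your isolate grows without oxygen. Otherwise, report that this check was unavailable.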